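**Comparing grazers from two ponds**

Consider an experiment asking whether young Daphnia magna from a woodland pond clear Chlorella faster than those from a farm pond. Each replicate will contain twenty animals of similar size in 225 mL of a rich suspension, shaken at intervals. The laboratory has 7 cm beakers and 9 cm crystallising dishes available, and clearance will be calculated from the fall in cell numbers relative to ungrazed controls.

Assigning each population its own type of glassware would bias the answer. At equal volume, a higher ratio of depth to diameter reduces swimming speed and clearance, even when oxygen and ungrazed algal densities are the same. Adding a few centimetres of depth lowers clearance, while adding width generally raises it. Different vessels must therefore be compared side by side before their rates are treated as interchangeable. For the two ponds, use the crystallising dishes throughout, fill them to the same depth and shake them on a common schedule.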